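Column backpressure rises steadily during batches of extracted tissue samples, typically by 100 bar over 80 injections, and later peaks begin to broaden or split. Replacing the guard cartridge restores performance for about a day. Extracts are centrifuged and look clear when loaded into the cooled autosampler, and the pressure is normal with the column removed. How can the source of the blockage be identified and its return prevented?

The blockage is most likely protein or lipid from the extracts collecting on the guard, since a new cartridge restores performance. I would first suspect material that precipitates after loading, because an extract that is clear at room temperature can turn cloudy over hours in a cold autosampler. Next comes dissolved material that drops out on meeting the aqueous mobile phase, followed by fine particles carried over from the pellet.

Leave a spare extract in the autosampler overnight, then spin it and look for a pellet, haze or surface film. Mix another with starting mobile phase and look for clouding. To confirm the source, fit a new guard and compare the pressure rise over about 20 solvent injections and 20 extracts, always reading at the same point in the gradient. If solvent alone raises it, replace the aqueous mobile phase and its bottle, then check for injector or pump seal debris.

For the next batch, reconstitute in a solvent as close to starting conditions as analyte solubility allows. Chill for at least an hour at or below autosampler temperature, spin cold at about 15,000 g for 10 to 15 minutes, and transfer the liquid without touching the pellet or any floating fat. A 0.2 µm spin filter adds protection once you have checked recovery. Fit an inline filter ahead of the guard, and finish each gradient with five to ten column volumes of strong solvent.

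If pressure still climbs, dissolved lipid is the likely culprit, and filtering won't remove it. A pressure drop after an isopropanol wash supports this. Use SPE or a phospholipid removal plate, or a hexane wash for fatty tissues if your analytes stay in the polar layer. Injecting less also helps.

Should peaks remain split with a fresh guard, flush out the buffer and wash the analytical column to waste at low flow, reversing it only if the manufacturer allows. Replace it if that fails.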